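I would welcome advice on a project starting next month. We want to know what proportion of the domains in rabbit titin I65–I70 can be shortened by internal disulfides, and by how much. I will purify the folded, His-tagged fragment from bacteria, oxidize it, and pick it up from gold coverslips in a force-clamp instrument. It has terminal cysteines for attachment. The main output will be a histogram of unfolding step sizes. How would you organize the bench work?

The choice that matters most is to oxidize with copper and peroxide together. This fragment's buried cysteines form few disulfides in peroxide alone, even after three days, and two weeks in the refrigerator will not rescue the sample. Your histogram would mostly show reduced domains and understate how many can form a bond.

1. Exchange the affinity eluate into buffer without reductants or chelators such as EDTA, as a routine precaution. Reserve some to measure fresh as your reduced reference.
2. Bring the rest to 1 mM CuCl₂ and 0.3% hydrogen peroxide, and leave it overnight at room temperature. Most domains will oxidize, though some will not.
3. Free the attachment cysteines with 20 mM TCEP on ice for 30–60 minutes. The bond in I69 withstands this, but you may lose some in other domains.
4. Run size exclusion to clear the reagents. Check intact mass and aggregation, as this oxidation can damage protein.
5. Clamp at about 170 pN and wait long enough for reduced domains to unfold as well.
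6. Divide the number of shortened unfolding steps by the total number of unfolding steps, omitting delayed rearrangement steps from both. Compare their sizes with the reduced reference.

Why peroxide performs so poorly is unsettled. The fold might deny it access, or the hydrophobic core might keep the thiols unreactive. Adding copper and warming does raise the yield, although how much each contributes is unclear. A successful preparation will not distinguish those explanations, and you would follow the same recipe under either.

Describe your proportion as the yield under these conditions. The treatment gives no detectable bond between strands F and G, and its pairings may differ from those in muscle. Put the copper in with your very first batch, and allow one night for oxidation.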